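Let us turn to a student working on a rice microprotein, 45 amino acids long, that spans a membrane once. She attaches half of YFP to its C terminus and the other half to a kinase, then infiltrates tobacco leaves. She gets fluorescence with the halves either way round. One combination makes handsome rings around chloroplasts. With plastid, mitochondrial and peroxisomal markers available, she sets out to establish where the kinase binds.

If she photographs those rings and writes "chloroplast-specific," she may have left out a whole organelle. Remember that even the smaller YFP half is nearly twice the mass of her protein. Suppose a fragment covers the residues needed to reach mitochondria. The chloroplasts still glow, and nothing warns her of the loss. Nor can she predict the safer fragment from its weight.

What should she do? Above all, she should put both combinations beside all three markers. That is six infiltrations, with negative and single-color controls besides, and she scores each combination on its own over three experiments.

Next she moves the tag to the N terminus, which could change the destination again. She also treats dose as a variable, beginning at OD600 0.1 for each strain, looking on day three, and titrating.

When the pictures differ, she publishes them all and seeks an antibody to locate the untagged protein. We have too little evidence to say how frequently this happens, but these comparisons let her check her own protein.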